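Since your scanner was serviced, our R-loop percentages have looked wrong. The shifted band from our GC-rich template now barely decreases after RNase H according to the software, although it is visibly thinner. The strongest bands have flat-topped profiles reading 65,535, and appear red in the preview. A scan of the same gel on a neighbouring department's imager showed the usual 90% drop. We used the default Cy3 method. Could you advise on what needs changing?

The detector gain needs lowering, because your scans are saturated. A reading of 65,535 is the 16-bit maximum, so strong bands are clipped and their decrease after RNase H is underestimated. The service may have changed the sensitivity or reset the default Cy3 method.

1. Lower the PMT voltage by about 100 V, or halve the exposure on a camera system, and run a quick preview.
2. Adjust until nothing is red and the brightest band peaks at around 40,000 to 50,000. Include the unshifted bands, since they also enter your percentages.
3. Save this as your own method and use it for all lanes being compared.
4. Quantify the raw 16-bit file with background subtraction. You should see about the 90% drop again.

If the numbers still disagree without saturation, scan a twofold dilution series of your Cy3 DNA. Signal should halve at each step, and if it doesn't, send that image to the service engineer and use the neighbouring imager meanwhile.

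Please also check every scan since the service for saturated bands. Changing the contrast cannot recover clipped values, so those gels need rescanning or rerunning. The other department's scan is fine to use for this gel, provided it is unsaturated.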